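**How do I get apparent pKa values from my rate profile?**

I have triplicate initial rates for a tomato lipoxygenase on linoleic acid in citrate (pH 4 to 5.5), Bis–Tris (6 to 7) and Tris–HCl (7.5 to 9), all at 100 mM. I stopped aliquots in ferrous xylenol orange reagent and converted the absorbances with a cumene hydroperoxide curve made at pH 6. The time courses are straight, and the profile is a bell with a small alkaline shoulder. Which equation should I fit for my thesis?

**Best answer:** Recalibrate before fitting anything. The FOX assay you used gives different amounts of color per micromole in different buffers and at different pH values, even though its acid overwhelms the buffer. Within one buffer, the response tends to rise with pH, and in Tris it can grow by more than half between pH 8 and 9. That could shift both pKa values and even produce your shoulder. Triplicates and straight time courses cannot expose the error, because every reading at a given pH shares it.

1. Prepare a blank and standards for every buffer and pH in the profile, at 100 mM and from the batches used for the reactions. Do not switch to phosphate, which binds iron.
2. Make fresh reagent with 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water.
3. Repeat the time courses with no-enzyme controls. Combine 30 µL of each aliquot or standard with 150 µL of reagent, leave for 15 minutes at room temperature, and read at 570 nm.
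4. Fit a separate slope to each standard series. Expect linearity to end at around 100 µM.
5. Convert each reading using c = (sample absorbance − control absorbance) / matching slope, then obtain rates from c against time.
6. Check that a known amount of linoleic hydroperoxide reads correctly in each buffer. The buffer effect is thinly documented, and only for cumene hydroperoxide. Your product also gives roughly a fifth less color, so run both standards together and multiply cumene equivalents by (cumene slope / product slope).
7. If the corrected profile is still a bell, fit v = Vlim / [1 + 10^(pKa1 − pH) + 10^(pH − pKa2)] by nonlinear regression.

Step 1 matters most. A scale error common to all points changes only Vlim, whereas one that varies with pH goes into your pKa estimates.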